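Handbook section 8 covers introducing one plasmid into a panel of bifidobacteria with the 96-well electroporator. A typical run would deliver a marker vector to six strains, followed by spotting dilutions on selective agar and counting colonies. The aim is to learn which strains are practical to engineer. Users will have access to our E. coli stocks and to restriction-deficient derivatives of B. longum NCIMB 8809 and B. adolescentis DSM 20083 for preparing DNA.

1. Assign DNA by strain, never by species. One shared bifidobacterial preparation can make a usable strain look difficult. In cuvettes, B. longum DSM 20219 transforms worse with plasmid from the NCIMB 8809 derivative than with unmethylated plasmid, and a plate changes nothing about the DNA.

2. Give wild-type NCIMB 8809 and DSM 20083 plasmid from their own derivatives, because this raises yields about 100- to 1,000-fold or more.

3. Start the other strains on unmethylated JM110 plasmid, since protection from a relative cannot be assumed.

4. To consider another donor, run triplicate wells of the same plasmid from that donor, JM110 and ordinary E. coli, which may do as well as JM110. Use one cell batch and equal, gel-checked DNA so that source is the variable. Add no-DNA wells to reveal background growth.

5. Tune the pulse for the plate and hold it constant within each strain, because cuvette settings may not transfer.

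6. Record each strain's clear winner, or the easiest source in a tie, and judge the strain by that yield.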